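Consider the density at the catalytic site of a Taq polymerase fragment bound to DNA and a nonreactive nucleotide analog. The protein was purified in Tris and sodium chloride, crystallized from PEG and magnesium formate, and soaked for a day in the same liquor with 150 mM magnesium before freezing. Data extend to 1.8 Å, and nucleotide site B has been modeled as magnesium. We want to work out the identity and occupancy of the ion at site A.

X-rays scatter from electrons, and a crystal averages over many copies of a site. The effective electron count is therefore approximately N = Σ qᵢZᵢ, where qᵢ is each ion's occupancy and Zᵢ is its electron count. Magnesium and sodium contribute 10 each, and calcium contributes 18.

Growth in concentrated calcium can leave that ion dominating A even after B has exchanged. A full site with calcium fraction f then gives N = 10 + 8f. Fitting calcium alone at occupancy p gives N = 18p, so f ≈ (18p − 10)/8.

This crystal, however, grew in magnesium formate and met no calcium at any stage. The calcium term vanishes, leaving N ≈ 10q, and ordinary refinement is appropriate.

Place magnesium at A and refine q independently of B, holding its B-factor near those of its ligands. Because N cannot separate magnesium from sodium, use loosely restrained oxygen distances: about 2.1 Å indicates magnesium, and 2.3-2.5 Å indicates sodium. With short contacts and a flat difference map, report magnesium at approximately occupancy q.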